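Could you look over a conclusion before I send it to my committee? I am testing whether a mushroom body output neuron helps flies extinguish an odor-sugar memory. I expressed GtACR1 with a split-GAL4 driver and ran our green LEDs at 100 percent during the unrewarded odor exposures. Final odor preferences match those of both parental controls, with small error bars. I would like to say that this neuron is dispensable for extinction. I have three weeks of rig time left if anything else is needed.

Spend those weeks repeating the experiment with dimmer light, running both parental controls at every intensity. A silencing phenotype can be present at a low dose and absent at the highest. Your small error bars describe one setting, and shrinking them further would leave the others untested.

1. Use 1, 5, 20 and 100 percent, interleaving settings and genotypes across days. If an effect turns up only at an end of the range, extend the range where your hardware allows.
2. Put a power meter where the flies stand. Write down peak irradiance, pulse frequency, duty cycle and duration, and change only intensity. Mean irradiance is peak irradiance multiplied by duty cycle. Remeasure if you switch chambers, since diffusers differ.
3. Keep the light restricted to the unrewarded exposures. Light can change behavior by itself, so your existing bright controls cannot serve for the dim groups.
4. For each setting, take the experimental mean minus each control mean, with confidence intervals corrected for multiple comparisons. Fit genotype, dose and their interaction. You need the interaction to argue that the effect depends on dose.
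5. Examine walking in every condition, because flies that move poorly give unreliable preferences.
6. Repeat any effective setting with fresh crosses. If possible, record from the neuron at that setting and at an ineffective one. Start a new series for any other driver or opsin.

Show the committee all the doses. A replicated effect in dim light alone supports a contribution under those conditions. "Dispensable" needs negligible effects across the range and evidence that the cell was inhibited.

Your null may hold up, since the evidence for lost phenotypes is narrow and their mechanism is unsettled. For now, write: "No effect on extinction was detected at the intensity tested, and a contribution remains possible."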